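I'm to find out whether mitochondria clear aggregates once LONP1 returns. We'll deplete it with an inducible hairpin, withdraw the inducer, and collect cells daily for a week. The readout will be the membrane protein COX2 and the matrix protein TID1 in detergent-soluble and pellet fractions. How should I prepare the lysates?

I'd be counting all the leftovers of a treatment as my target, so any other leftovers would push the count up. Water testers overcount mycobacteria when unrelated bacteria also survive their disinfectant step.

My other leftovers are probably membrane scraps or fragile assemblies carrying COX2. They would inflate the starting burden, and their disappearance would pass for clearance of resistant aggregates.

With LONP1 depleted, sonication frees much of the COX2 that mild detergent leaves behind, but TID1 stays insoluble. So I'll sonicate half of every detergent lysate first, using eight 5-second pulses on ice, and spin both halves at 20,000 × g. After confirming that TID1 holds in the starting sample, I'll judge COX2 aggregate clearance only from any excess that resists sonication.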